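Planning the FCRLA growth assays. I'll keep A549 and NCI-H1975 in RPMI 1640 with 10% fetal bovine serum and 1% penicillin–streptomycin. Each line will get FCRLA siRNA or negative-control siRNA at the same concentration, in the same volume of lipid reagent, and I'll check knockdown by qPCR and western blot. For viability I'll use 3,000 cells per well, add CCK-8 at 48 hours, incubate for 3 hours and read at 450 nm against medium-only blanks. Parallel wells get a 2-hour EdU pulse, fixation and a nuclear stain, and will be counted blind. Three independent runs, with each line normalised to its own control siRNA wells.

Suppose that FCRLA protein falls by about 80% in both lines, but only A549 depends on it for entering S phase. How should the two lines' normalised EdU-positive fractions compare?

The EdU-positive fraction measures the share of cells making DNA during the pulse, so the question is whether anything besides FCRLA loss changes that share unequally between siRNA and control wells. Cationic lipid perturbs membranes and can slow cycling, sometimes more so with antibiotics present, and the two lines may differ in sensitivity. However, each line's control receives the same lipid, RNA dose and medium, so this burden largely divides out. It would have to nearly arrest the controls, or interact strongly with knockdown, to erase the contrast. Neither is likely at ordinary doses, and arrest would be obvious in the raw control fractions.

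The culture surface could also hide a difference if the controls became crowded. Assuming 96-well plates, 3,000 cells doubling roughly daily give about 12,000 to 24,000 cells over two to three days, generally short of growth-limiting density.

The detection reagents have side effects too. EdU can provoke DNA damage responses, but these matter mainly over longer exposures and subsequent cycles, which fixation after two hours prevents. CCK-8 is confined to separate wells, while the fixative and nuclear stain act only after incorporation has ended.

Under the stated supposition, A549 should therefore show a normalised EdU-positive fraction clearly below 1, while NCI-H1975 should remain near 1 despite equal knockdown. The A549 decrease need not be 80%, since its size depends on how well the residual protein supports S-phase entry and how early depletion occurs.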